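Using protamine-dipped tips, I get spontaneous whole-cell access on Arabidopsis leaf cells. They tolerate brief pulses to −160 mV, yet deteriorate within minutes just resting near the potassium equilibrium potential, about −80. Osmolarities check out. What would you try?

I'd hold at a command of 0 mV first. When these cells open before a gigaseal forms, sustained negative holding often makes inward current grow until the cell is lost, even though brief pulses are tolerated.

Set 0 mV before contact, let the current decline and stabilise (usually within ten minutes), and return there for 20 to 30 seconds between sweeps. Check input resistance with small steps, since even poor seals pass little current near zero. AKT2-like channels stay open there, so avoid P/N subtraction.

This may not suit every preparation, so alternate dipped and clean tips, holding a few cells of each at −80 and at 0 mV. Track leak, access resistance and diameter.

1. If cells fail mainly at −80 mV, stay at 0. Replacing most internal chloride with gluconate may also help by reducing anion efflux.
2. If only the dipped tips fail, even at 0 mV, protamine may be permeabilising the membrane. Use clean, polished pipettes, seal in 5 to 10 mM calcium and break in with suction or a brief zap. If you need protamine to seal, dilute it tenfold, rinse the tip and keep positive pressure on while dipping so that none gets inside.
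3. If everything fails alike, suspect the internal solution. Include 2 to 5 mM fresh MgATP, buffer free calcium near 100 nM with EGTA and check that the pH is about 7.2 after adding ATP.

If unpatched cells also deteriorate, shorten the digest. Should the currents fade while the seal and access stay good, you are seeing rundown, so record at a fixed early time or try perforated patch.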